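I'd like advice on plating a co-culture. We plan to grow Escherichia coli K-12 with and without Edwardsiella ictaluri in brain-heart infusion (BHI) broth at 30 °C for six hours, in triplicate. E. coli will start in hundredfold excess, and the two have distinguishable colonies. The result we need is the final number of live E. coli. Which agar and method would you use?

Dilution plating separates cells, which matters for any organism that needs company to tolerate the agar. E. ictaluri can be one: on plain BHI it may make patches instead of colonies, probably because single cells succumb to peroxide. Anyone counting it, or testing a selective agar for it, should use plates containing 100 U/mL bovine liver catalase.

Some of your E. ictaluri may well fail on the plate, but its number never enters your result. Whatever it does to E. coli in the flask has happened by then, and K-12 readily forms single colonies on ordinary rich agar.

Use plain BHI agar. Spot 10 µL of each tenfold dilution, incubate overnight, and count the separate E. coli colonies. Multiply the mean by the dilution factor and divide by 0.01 mL.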